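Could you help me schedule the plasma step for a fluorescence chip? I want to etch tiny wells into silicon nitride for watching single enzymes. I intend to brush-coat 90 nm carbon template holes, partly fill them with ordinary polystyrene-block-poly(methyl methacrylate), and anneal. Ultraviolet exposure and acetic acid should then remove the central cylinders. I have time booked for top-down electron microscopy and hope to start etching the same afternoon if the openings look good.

Book transmission electron microscopy before that etch, because good openings won't establish that the nitride is reachable. With acid-cleavable PS-PMMA underfilled into 75 nm carbon holes, over oxide and a styrene-rich brush, a plug tens of nanometers thick remains out of sight. Your polymer, floor and diameter all differ, so that figure is no prediction for you. A comparable plug, though, would give you shallow or missing wells.

1. Make one fully processed chip and one that stops after the brush rinse. Keep your ultraviolet step, since acid alone leaves many pores blind in the ordinary copolymer.
2. Section a few holes on each and measure the material above the nitride.
3. Should both show thick deposits, rinse the brush better and section again.
4. Should only the processed chip show them, calculate a directional oxygen time as deposit thickness divided by in-hole etch rate, plus overetch. Confirm that the remaining mask can withstand the nitride etch, then use that time.
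5. Should you find only thin brush, go ahead with your normal short clean.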